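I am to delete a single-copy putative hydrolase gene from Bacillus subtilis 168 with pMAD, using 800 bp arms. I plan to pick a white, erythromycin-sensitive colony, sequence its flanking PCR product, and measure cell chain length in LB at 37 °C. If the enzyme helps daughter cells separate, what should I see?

My prediction assumes that the gene is nowhere in the cell, yet I will have looked for it at just one address. A local test gives the same answer whether a sequence has vanished or survives somewhere else.

Here the junction describes the native locus, while color and sensitivity describe the vector. A displaced copy would pass unnoticed and, if expressed, could shorten the chains toward wild type. I might then dismiss a real separation enzyme.

Some pMAD clones do acquire such a copy, even from a single-copy parent, though how and how often are unknown. So I expect longer chains, provided the gene is really gone. Before any microscopy, I will test several purified candidates with two primers wholly inside the deleted sequence. Parental DNA must give the band, water must not, and each candidate's DNA must amplify an unrelated locus. I will measure only clones with a correct junction, no backbone product and no internal product.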